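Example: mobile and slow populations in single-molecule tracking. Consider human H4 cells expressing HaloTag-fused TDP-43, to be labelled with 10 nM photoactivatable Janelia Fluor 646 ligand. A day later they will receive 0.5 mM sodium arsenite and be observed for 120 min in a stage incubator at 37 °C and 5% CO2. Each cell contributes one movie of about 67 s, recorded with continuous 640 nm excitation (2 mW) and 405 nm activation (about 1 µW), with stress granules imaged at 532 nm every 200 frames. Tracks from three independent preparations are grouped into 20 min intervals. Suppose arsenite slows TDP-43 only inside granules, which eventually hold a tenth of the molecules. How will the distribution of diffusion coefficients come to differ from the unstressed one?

Each track reports the mobility of one molecule, so the distribution is a mixture of populations weighted by their share of tracks. Unstressed cells will have a mobile population and some already slow TDP-43, such as molecules bound in large RNA complexes.

Could the imaging itself add slow molecules? That would require appreciable light damage or poor culture conditions. Here each cell is recorded once for about a minute, mainly with red light and only about a microwatt of violet, so late intervals do not sample repeatedly imaged cells. Two hours at 37 °C and 5% CO2 is routine. Neither should noticeably reshape the distribution.

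Arsenite therefore transfers molecules into a slow population as granules form, leaving the other nine tenths moving as before. Across successive 20 min intervals, a shoulder or peak at low diffusion coefficients will grow until granule molecules supply roughly a tenth of tracks, assuming similar detection. The mobile peak will lose a corresponding amount of area but stay in the same position, and the overall mean will fall only modestly.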